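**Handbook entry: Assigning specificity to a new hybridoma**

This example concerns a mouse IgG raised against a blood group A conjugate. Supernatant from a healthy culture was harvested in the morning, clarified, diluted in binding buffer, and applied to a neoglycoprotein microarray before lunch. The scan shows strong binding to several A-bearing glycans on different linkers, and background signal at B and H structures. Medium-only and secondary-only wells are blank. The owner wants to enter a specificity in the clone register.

Read this array in the ordinary way. False, selective-looking signals are a concern when IgG has been frozen without a stabilizer or exposed to strong acid during purification. This antibody went directly from culture to slide on the same day, so it met neither stress. There is no reason to add trehalose or repeat the run with protected material.

1. Subtract local background and average the replicate spots, because printing and washing vary across a slide.
2. Check the blank wells against the sample. Their lack of signal shows that the medium and detection reagent do not explain the binding.
3. Compare the positive structures. Recognition of several A-bearing glycans across linkers, with B and H negative, supports recognition of the A determinant.
4. Register the clone as A-specific among the glycans tested, and record the dilution, since weak cross-reactions can depend on concentration.
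5. Confirm the assignment by a routine independent assay, such as staining typed red cells, because glycans are presented differently on cells and slides.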